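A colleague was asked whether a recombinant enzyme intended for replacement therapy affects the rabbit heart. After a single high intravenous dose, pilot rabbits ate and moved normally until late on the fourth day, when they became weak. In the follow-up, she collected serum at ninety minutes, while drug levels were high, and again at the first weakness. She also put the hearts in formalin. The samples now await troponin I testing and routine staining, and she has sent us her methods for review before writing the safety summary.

Pairing peak exposure with the onset of illness is the customary design, but it leaves nearly four days unobserved. Injury can take hours to start, and markers can rise and return to normal before an animal with a damaged heart looks sick. Her samples are worth testing, since troponin can be high in severely ill rabbits. Normal values, however, would not clear the enzyme, even with normal slides.

We recommend the following repeat.

First, she should use the pilot records to define the period without signs, and bleed at about 24 and 48 hours. This is the change that matters most. A sample at 6–8 hours is a useful addition, and the 24-hour sample should move earlier if signs ever approach it.

Second, she should check the kinetics herself. The evidence is narrow, and laboratories differ on whether troponin drops after 36 hours or remains raised at 48. In rabbits it can even keep climbing through 72. Where welfare limits allow, bleeds at 2, 6, 12, 24, 36, 48 and 72 hours would identify the first clear rise and a later elevated point for future use. A sample during illness comes only after the earlier period is covered.

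Third, every time point needs vehicle controls bled in the same way, for example from the ear, without cardiac puncture. Myoglobin and heart-type fatty acid binding protein can corroborate troponin, but count for less because skeletal muscle contains them too.

Fourth, part of each heart should go into glutaraldehyde for electron microscopy, including hearts from rabbits euthanized for weakness. Light microscopy may reveal necrosis by about three days, but it is an unreliable backstop. Neither clean sections nor a normal echocardiogram should outweigh raised troponin.

Finally, her summary should attach the sampling times to any negative statement.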